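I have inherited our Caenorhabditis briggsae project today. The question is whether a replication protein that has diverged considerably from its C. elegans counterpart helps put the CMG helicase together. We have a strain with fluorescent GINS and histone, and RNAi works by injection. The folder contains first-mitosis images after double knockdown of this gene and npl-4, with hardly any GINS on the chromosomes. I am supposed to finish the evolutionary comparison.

What else would give me these pictures? In C. elegans, removing the activator SLD-2 does, even though GINS arrives during S phase. I therefore cannot tell from mitosis whether the helicase was ever made.

I need to watch initiation itself. That readout depends on replication beginning while the meiotic chromosomes are still condensed, which I should not assume in this species. I will check for early EdU incorporation and see whether cdc-45 RNAi postpones decondensation. If replication starts only after the chromosomes open, I need another assay.

If the premise holds, I will inject against my gene without npl-4 and film the maternal pronucleus from meiosis II exit onward, timing decondensation and comparing chromosome-bound GINS with the surrounding pool. Untreated, cdc-45-depleted and, if obtainable, mcm-10 deletion embryos will set my scale.

Slow opening without GINS means failed assembly, as long as licensing and nuclear GINS are intact. Slow opening with retained GINS points to activation, and I would then look for CDC-45. Normal timing would settle little, since knockdown may be partial or another protein may compensate.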